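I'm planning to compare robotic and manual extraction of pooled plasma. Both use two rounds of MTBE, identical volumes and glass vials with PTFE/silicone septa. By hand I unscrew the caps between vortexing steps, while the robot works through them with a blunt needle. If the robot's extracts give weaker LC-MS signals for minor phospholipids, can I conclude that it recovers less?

A skipped second extraction would be the usual suspect, but both methods include one. Notice instead that only one method damages a protective surface. Once such a surface is breached, solvent can carry the underlying material into the sample.

Your robot will crack the PTFE, and swirling MTBE will leach the silicone, while the manual caps stay intact. The resulting polysiloxanes can suppress lipid ionization, so equal recovery could look like a robotic loss.

Remove that source before comparing. Close both sets with unbacked PTFE discs, and expect polysiloxane peaks in the robot's extracts to fall around a hundredfold or more, depending on your supplies. Give it a conical side-port needle, as blunt tips sometimes core the discs and clog. Because the holes stay open, add labeled standards first, keep vials at about 4°C and work promptly. Confirm with fully pierced and vortexed blanks, and then measure recovery.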